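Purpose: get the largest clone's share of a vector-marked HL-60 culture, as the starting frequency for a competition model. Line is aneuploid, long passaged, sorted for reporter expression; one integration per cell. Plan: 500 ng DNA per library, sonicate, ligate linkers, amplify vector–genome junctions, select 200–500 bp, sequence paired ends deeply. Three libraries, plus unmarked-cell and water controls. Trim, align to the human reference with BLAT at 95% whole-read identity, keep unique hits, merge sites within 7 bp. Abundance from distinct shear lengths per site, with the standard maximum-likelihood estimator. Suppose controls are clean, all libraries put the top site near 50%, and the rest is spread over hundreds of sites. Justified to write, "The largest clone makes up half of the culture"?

The claim requires each site to represent one clone, and its estimated abundance to stay proportional to cell number.

Sorting and one integration per cell support the first condition. Aneuploidy changes the DNA mass per cell, but does not itself add junctions. Clean controls address contamination, and merging within 7 bp absorbs small alignment shifts. Unique-hit filtering can lose clones in repeats, which would inflate the remaining shares.

Proportionality depends on separate molecules having distinguishable shear lengths. At roughly 6–10 pg per cell, 500 ng represents 50,000–80,000 cells, so a clone at 50% supplies about 25,000–40,000 copies of its junction. A 200–500 bp window offers only about 300 lengths. Even at 10% recovery, around ten molecules would share each length, and almost every length would be occupied. Recovery would have to be near 1–2% to avoid this, and nothing stated establishes that.

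The maximum-likelihood estimator corrects for coincident lengths while a useful fraction remain unoccupied. Near saturation, very different abundances give almost the same pattern, and the estimate depends on a few rare lengths and the assumed length distribution. Minor clones, with far fewer molecules each, remain countable. The expected result is compression of the largest clone's share, so a reading of 50% could come from a substantially more dominant clone.

Deeper sequencing cannot create more lengths. Three libraries with the same input and window share the same ceiling, so their agreement does not show accuracy.

The sentence is therefore not justified by these results alone. The libraries should be used to identify the leading junction, which should then be measured by digital PCR against a sequence present once per vector. With one integration per marked cell, that ratio gives the clone's share without relying on shear lengths, mappability of other sites or a diploid reference gene, and it is the starting frequency to use in the model.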